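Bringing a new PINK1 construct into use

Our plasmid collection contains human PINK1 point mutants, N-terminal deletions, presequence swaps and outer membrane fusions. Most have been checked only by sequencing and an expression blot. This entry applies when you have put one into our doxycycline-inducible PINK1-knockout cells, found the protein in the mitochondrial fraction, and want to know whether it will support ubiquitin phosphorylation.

1. Write down a prediction from the targeting route. Abundance misleads because activation seems to depend on engaging the TOM import complex. Direct outer membrane anchors bypass TOM and can yield ample protein with no detectable ubiquitin or Parkin phosphorylation, even after depolarization. Wild type and HSP60, OTC or F1-ATPase beta presequence fusions should activate when depolarized. Import alone is insufficient, as PINK1 residues 1–34 joined to 111–581 support only import.

2. Confirm that everything from Ile111 onward is present. Residues 111–135 form a predicted helix that contacts the C-terminal extension. Trimming it, or introducing C125G or Q126P, impairs activation.

3. Induce controlled expression beside wild type and kinase-inactive D384A. For retargeted constructs, include the HSP60 fusion of the identical fragment, so that you can tell a routing failure from a truncation failure.

4. Treat with vehicle or 10 µM CCCP, beginning with three hours. Check OPA1 cleavage to show that depolarization occurred, and basal PINK1 cleavage for evidence of import.

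5. Probe for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, because these can diverge. Correct each for mitochondrial loading, then express it relative to depolarized wild type.

6. Interpret only runs with working controls. Strong, uncleaved PINK1 without phospho-ubiquitin is expected from an anchor. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggests faulty substrate recognition. Low accumulation with neither phosphosignal suggests a catalytic or helix interface fault. Use blue native PAGE to distinguish these, since interface mutants lose more of the roughly 700 kDa PINK1–TOM complex than D384A does.

7. Test every anchored construct yourself. Results elsewhere are mixed, and our expectation comes from one anchor in one cell background and allows for weak activity. If you see a signal, titrate doxycycline and compare blots with Parkin recruitment. Recruitment alone is a poor guide because high expression or feedback may amplify it.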